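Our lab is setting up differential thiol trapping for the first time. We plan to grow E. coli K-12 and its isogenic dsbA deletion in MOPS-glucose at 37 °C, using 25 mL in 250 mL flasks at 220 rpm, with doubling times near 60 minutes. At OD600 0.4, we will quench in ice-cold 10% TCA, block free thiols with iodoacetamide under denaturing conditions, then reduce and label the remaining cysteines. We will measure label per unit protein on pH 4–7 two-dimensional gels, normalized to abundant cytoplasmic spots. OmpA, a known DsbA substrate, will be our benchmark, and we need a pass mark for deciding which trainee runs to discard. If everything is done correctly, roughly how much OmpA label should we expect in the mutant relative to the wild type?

Your label marks cysteines that were oxidized at the quench, so the obvious expectation is a strong OmpA signal in the wild type and almost none in the mutant. However, deleting dsbA slows disulfide formation without necessarily abolishing it, and you are measuring accumulated protein.

OmpA is long-lived, so its oxidized fraction reflects a race between background oxidation and dilution by new synthesis. Your medium lacks the cystine that helps oxidize proteins in rich broth, but vigorous aeration, trace metals and an hour-long doubling could still allow considerable oxidation.

For first-order oxidation, the oxidized fraction is the doubling time divided by the sum of the doubling time and the oxidation half-time. An illustrative half-time of 240 minutes gives 60/(60 + 240) = 0.20, one of 60 minutes gives 60/(60 + 60) = 0.50, and one of 10 minutes gives 60/(60 + 10) = 0.86. All are much slower than DsbA catalysis, and nothing you have stated tells us which applies.

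Other complications matter less. The mutant may contain less OmpA, but dividing by the protein in that spot handles this, and cold TCA suppresses oxidation after harvest. Incomplete blocking, however, would also push the ratio toward one, so OmpA alone cannot distinguish poor technique from real background oxidation.

I would expect substantial label, tentatively half the wild-type level or more, and possibly little difference at all. I have low confidence in that number, but high confidence that you should not yet discard runs on it.

Instead, judge trainees on a fully reduced aliquot split in two, with one half blocked before labeling and the other left unblocked. As a provisional pass mark, require strong labeling of the unblocked half and less than 5% of that signal in the blocked half. Runs that pass will establish your real OmpA ratio.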